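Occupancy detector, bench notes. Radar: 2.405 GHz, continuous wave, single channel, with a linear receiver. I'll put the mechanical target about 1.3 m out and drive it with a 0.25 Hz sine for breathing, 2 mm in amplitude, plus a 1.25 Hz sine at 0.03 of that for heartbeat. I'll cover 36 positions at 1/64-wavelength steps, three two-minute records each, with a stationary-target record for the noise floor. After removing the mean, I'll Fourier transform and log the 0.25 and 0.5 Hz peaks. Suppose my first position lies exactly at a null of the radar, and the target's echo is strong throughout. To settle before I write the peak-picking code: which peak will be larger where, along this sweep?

Let's start with what the receiver sees, which is the cosine of the echo's round-trip phase. Our wavelength is about 125 mm, so the 2 mm motion swings that phase by about 0.20 radians. If θ is the phase offset from a null, the 0.25 Hz peak scales as 0.20 times |sin θ|, and the 0.5 Hz peak as 0.010 times |cos θ|. At a null we sit on the cosine's turning point, so the fundamental vanishes and the motion appears at double frequency.

The peaks are equal when |tan θ| is about 0.05, which is 2.9 degrees, or 0.5 mm from a null. Each step is 1.95 mm, or 11.25 degrees, so one step already makes the fundamental about four times larger. Nulls recur every quarter wavelength, or 16 steps.

Could something else supply the 0.5 Hz peak? Real breathing has its own harmonics, which would matter when we move to people, but here we are driving a sine. Away from the nulls, actuator distortion would have to be comparable to the fundamental to reverse the order, which is implausible for a working drive. The heartbeat lands at 1.25 Hz, with its main mixing products at 1.0 and 1.5 Hz, clear of both bins. Static reflections in a linear receiver add a constant that we subtract. Without motion, both bins would sit at the stationary noise floor.

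So, counting from one, we expect 0.5 Hz to be larger only at positions 1, 17 and 33, about 0, 31 and 62 mm along, provided our positioning holds to better than 0.5 mm. At the other 33 positions, 0.25 Hz wins, by about 12 dB beside each null, and it peaks at positions 9 and 25, where 0.5 Hz ideally vanishes. We should log both fixed bins, since the tallest peak will report double the breathing rate at the nulls.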